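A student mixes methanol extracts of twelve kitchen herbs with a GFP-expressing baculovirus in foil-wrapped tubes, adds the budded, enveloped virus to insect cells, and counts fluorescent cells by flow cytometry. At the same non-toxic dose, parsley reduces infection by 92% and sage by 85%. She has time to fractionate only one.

**1. Why might parsley be the wrong choice?**

Traces of pheophorbide A, a common chlorophyll breakdown product, could explain its entire effect, even under foil.

**2. What should she measure?**

She should quantify the pigment by HPLC at 650 nm against a standard. Because laboratories report mixed effects, she must also titrate pure pigment in her own cytometry assay. Reading that curve at dose × pigment mass fraction predicts its contribution.

**3. Suppose it predicts 88% for parsley and 20% for sage, with ten points of combined uncertainty. Which wins?**

Sage wins, with 65 points unexplained. Parsley's four are within noise.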